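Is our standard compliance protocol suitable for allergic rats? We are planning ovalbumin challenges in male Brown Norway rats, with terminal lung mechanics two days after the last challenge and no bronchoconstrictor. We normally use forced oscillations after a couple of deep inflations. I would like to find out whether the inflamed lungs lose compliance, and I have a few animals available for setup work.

Pilot a second maneuver first. In female BALB/c mice recently given house dust mite, oscillometry looks almost normal and loops from air-filled lungs change little, yet full-range loops from degassed lungs show about a third less compliance. That advantage isn't established for ovalbumin-treated rats.

In a few control and challenged rats, run your usual protocol. Then, under deep anesthesia, degas by oxygen absorption, which is terminal, and record the full-range loop (in mice, up to 40 cmH₂O and down to −10). Compare the percentage deficits, choose your primary maneuver accordingly, and confine your claim to it.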